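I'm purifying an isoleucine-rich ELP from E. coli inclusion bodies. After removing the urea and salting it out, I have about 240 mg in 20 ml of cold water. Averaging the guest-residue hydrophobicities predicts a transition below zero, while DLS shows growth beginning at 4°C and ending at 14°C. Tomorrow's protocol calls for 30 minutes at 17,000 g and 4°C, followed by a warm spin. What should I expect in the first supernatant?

You should keep around 155 mg with that protocol, and nearer 190 mg if you cut the cold spin to 2 minutes. The hydrophobicity average suggests that everything will pellet, but it treats a gradual transition as a switch. Your DLS puts 4°C at the very beginning of aggregation, where most ELP is recoverable and extra spinning costs product.

My numbers assume about 65% and 80% recovery. They may not transfer to your construct or rotor, so proceed this way.

1. Give small aliquots cold spins ranging from 2 to 30 minutes, and check whether they warmed.
2. Run each pellet beside its supernatant on a gel. Scale the ELP bands for dilution and fraction volume.
3. Compute loss = pellet ÷ (pellet + supernatant). Your expected mass is 240 mg × (1 − loss).
4. Process the batch with the briefest spin that removes the contaminants.
5. Leave the supernatant at room temperature for 30 minutes, spin for 20 minutes at 25°C, and check the redissolved pellet's purity.

Resist putting urea back, because 4 M can suppress the transition even at 50°C.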